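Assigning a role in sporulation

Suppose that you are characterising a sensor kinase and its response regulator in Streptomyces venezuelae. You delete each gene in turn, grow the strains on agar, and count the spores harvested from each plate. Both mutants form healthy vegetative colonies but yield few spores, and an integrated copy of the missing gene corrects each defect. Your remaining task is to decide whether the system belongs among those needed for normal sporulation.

A claim about a whole system should rest on a mutant lacking the whole system. Two single mutants can share a defect that disappears when both genes are removed.

One possible reason is that the surviving protein misbehaves. A kinase deprived of its substrate may act on other regulators, and a regulator deprived of its kinase may be phosphorylated from elsewhere without being switched off. Complementation restores the pairing along with the function, and so cannot exclude this. Neither can healthy growth or an in-frame design.

Begin by constructing the double deletion. All three mutants should be unmarked, in frame and free of residual functional domains. For adjacent genes, the outer flanks of the single constructs can be joined using compatible junction primers.

Next, complement the double with both genes and each single with its own, keeping expression near native levels. Integrate the empty vector into the parent and every mutant as controls.

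Count spores from all strains in the same experiment, comparing the double directly with the parent and both singles. A deficit in the double that the two genes repair means normal sporulation needs the system. A confidence interval that excludes any important deficit means it is dispensable on this medium, although redundancy and roles elsewhere remain possible. Mere lack of significance supports neither verdict.

Where only the singles sporulate badly, reintroduce the genes individually into the double and look for the defect to return. Repeat with phosphorylation-site variants to test for phosphotransfer. Measure transcripts of the remaining partner and nearby genes, because overexpression or construction effects could also be responsible. These checks matter because the evidence for such reversals is narrow, and neither their frequency nor their mechanism is established.

Finally, base any proposed regulon on expression differences between the double and the parent, setting aside those peculiar to the singles as possible side effects. If you do not build the double, report only that loss of either gene reduces sporulation.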